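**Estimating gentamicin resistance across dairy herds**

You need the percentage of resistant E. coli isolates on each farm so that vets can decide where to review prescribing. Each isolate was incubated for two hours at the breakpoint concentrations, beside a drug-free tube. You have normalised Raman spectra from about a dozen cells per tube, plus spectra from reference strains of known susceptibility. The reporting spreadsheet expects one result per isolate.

Check how isolates are called before counting them. Near the minimum inhibitory concentration, some susceptible cells gain nucleic-acid signal, some lose it and others stay unchanged. Averaging cancels these shifts and inflates farm resistance rates, while a linear boundary cannot isolate both extremes.

Subtract the isolate's same-day control mean from every spectrum. Train a radial-kernel support vector machine on untreated versus inhibited susceptible reference cells, classify each new cell, and take each tube's majority. An affected majority at the susceptible breakpoint means susceptible. Evidence covers few strains, so confirm some calls by broth dilution.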